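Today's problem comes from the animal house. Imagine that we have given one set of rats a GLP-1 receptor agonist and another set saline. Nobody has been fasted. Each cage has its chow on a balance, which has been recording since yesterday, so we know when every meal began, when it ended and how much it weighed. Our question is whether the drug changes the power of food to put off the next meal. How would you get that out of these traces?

First work out how full each rat was whenever it stopped eating. A rat that adds one gram to two left over is as full as one that eats three from empty. If both then wait an hour, dividing by meal size gives sixty minutes per gram for one and twenty for the other. That division also lumps ordinary waiting in with the delay food causes.

So keep a running balance. Let fullness x drain as dx/dt = −k√x. Begin at zero after a long pause yesterday. After a gap t, what remains is max(0, √x − kt/2)², and you add the next meal to that. If x₀ grams are known to clear in time T, set k = 2√x₀/T for both groups.

Now fit each interval as a + b × fullness at its start, allowing group differences in both terms and a random intercept per rat. Read a as baseline waiting and b as delay per gram. Keep day and night separate, and expect weaker dependence at night. Remember, too, that these drugs can slow emptying, which could resemble heightened sensitivity. Only an independent emptying measurement distinguishes the two.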